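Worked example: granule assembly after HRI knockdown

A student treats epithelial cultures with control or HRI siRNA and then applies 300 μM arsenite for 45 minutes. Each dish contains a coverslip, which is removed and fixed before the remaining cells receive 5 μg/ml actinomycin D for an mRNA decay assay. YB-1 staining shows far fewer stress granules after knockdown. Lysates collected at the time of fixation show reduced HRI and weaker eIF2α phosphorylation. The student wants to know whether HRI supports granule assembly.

Compare the knockdown directly with its control, and interpret the loss of granules as evidence that HRI supports their assembly.

Additional work is needed when cells meet actinomycin D or C16 before the stress, or have recently recovered from arsenite. Those treatments shift nuclear HuR and TIA-1 into the cytoplasm, and granule suppression accompanies the shift. An hour of pretreatment with 5 μM C16, for example, can prevent most granules without reducing eIF2α phosphorylation. In the present case, however, the coverslips were fixed before actinomycin D entered the dishes. The imaged cells never encountered it, so there is no drug-induced relocation to investigate. The ordinary analysis applies.

1. Image both groups with identical settings, choosing fields without knowing the treatment. Avoid saturating the granules.
2. Outline the cells and identify YB-1 granules with one consistent detection rule. Retain cells that have no granules.
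3. For each cell, subtract the surrounding cytoplasmic intensity from the mean granule intensity, and multiply by total granule area. Assign zero to cells without granules.
4. Quantify HRI against a loading control, and divide phosphorylated eIF2α by total eIF2α.
5. Summarize each independent transfection and compare the groups using those summaries. Cells sharing a coverslip are not independent replicates.
6. Confirm specificity as for any knockdown, with a second siRNA or with rescue by an siRNA-resistant form of HRI.

Arsenite signals mainly through HRI. With less of this kinase, less eIF2α is phosphorylated, more mRNA remains in polysomes, and less is available to form granules. The blots and images both agree with that account. Provided the difference holds across replicates and passes the specificity control, the student can report that efficient granule assembly under arsenite requires HRI in these cells.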